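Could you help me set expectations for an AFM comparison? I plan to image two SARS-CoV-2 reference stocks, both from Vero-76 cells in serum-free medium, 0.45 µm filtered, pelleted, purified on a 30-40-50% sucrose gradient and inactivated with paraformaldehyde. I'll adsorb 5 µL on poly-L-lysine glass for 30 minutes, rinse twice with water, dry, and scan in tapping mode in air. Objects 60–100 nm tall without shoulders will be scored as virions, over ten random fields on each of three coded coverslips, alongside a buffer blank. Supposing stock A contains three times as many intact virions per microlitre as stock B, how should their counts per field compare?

Let's start with how a virion becomes a count. In 30 minutes, particles this size diffuse roughly 0.1 mm, so we sample a thin layer of the drop. While the poly-L-lysine remains sparsely covered, the number captured is proportional to concentration. With matching buffers and drop footprints, rinsing should remove the same fraction from each stock.

Now we ask what else could stand 60–100 nm tall, since the tip cannot tell virus from vesicles, debris or crosslinked protein, and a buffer blank contains none of these. To pull a threefold ratio down to twofold, we would need a shared background as numerous as the virions scored in B. That seems unlikely here. Serum-free medium removes a major source of particles, and the gradient removes most free protein before fixation. Some cellular vesicles will co-purify, but they tend to collapse on drying, and irregular clumps usually fail the shoulder criterion. Even a background equal to 20% of B's virions would give us 3.2 divided by 1.2, or about 2.7.

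Drying also flattens virions, so some will fall below our height window. Both stocks are fixed and dried alike, however, so that loss should lower both counts while preserving their ratio.

We should therefore expect A to give about three times as many counts per field as B, perhaps slightly less with residual background. This is a relative measure of particle abundance. If particles crowd or touch, we dilute both stocks equally and count again.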